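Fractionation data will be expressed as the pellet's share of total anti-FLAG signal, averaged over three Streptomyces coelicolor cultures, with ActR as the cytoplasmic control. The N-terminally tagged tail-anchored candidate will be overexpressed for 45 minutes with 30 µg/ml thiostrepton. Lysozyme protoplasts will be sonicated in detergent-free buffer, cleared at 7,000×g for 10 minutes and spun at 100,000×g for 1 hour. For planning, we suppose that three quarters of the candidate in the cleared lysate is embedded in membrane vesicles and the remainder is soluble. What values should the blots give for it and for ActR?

The blots should place about 75% of the candidate in the pellet and 25% in the supernatant. ActR should be almost entirely in the supernatant, with a pellet share near zero, perhaps a few per cent from trapped liquid.

Sonication without detergent breaks the protoplast membrane into vesicles that retain their embedded proteins. The 7,000×g spin removes unbroken cells and large debris, and an hour at 100,000×g collects essentially all the remaining vesicles while leaving ordinary soluble proteins in solution. Material lost in the first spin does not affect the expected value, because the three quarters refers to the cleared lysate. The N-terminal tag lies at the opposite end from the membrane anchor, so it should report both pools.

Overexpression raises the question of aggregates, which could also sediment and be counted as membrane protein. To inflate the result, they would have to survive the clearing spin and make up an appreciable share of the candidate. Large inclusion bodies are mostly removed at that step, the induction is short, and under our planning assumption everything outside the vesicles is soluble. There is therefore no aggregate contribution to add to the expected 75%.

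For each culture, the pellet will be resuspended to the volume of the supernatant, and equal volumes will be loaded so that the lanes represent the same amount of lysate. Bands will be measured within the linear range, and the share calculated as pellet divided by pellet plus supernatant. We will report the mean and spread of the three cultures.

A candidate value near 75%, alongside ActR near zero, will be read as a clean fractionation with most of the candidate in the membrane fraction and a soluble minority.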